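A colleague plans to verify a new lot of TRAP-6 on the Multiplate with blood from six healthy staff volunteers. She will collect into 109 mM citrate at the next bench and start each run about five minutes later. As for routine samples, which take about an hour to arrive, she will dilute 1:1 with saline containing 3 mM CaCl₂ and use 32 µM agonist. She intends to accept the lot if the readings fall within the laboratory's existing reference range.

This plan could reject a good lot. The range describes rested blood, and with calcium diluent the TRAP response at five minutes is about 30% below that at 30 minutes. Calcium normally adds about 20 units over plain saline, as citrate's chelation would suggest, but in such fresh blood it gives about 20 units less.

She should revise the plan as follows.

1. Write the draw time on each tube and hold it for an hour, matching routine samples and staying within 30 to 120 minutes.
2. Dilute 1:1 with warmed 154 mM NaCl containing 3 mM CaCl₂.
3. Run the old and new lots side by side at 32 µM, alternating channels between donors.
4. Apply the laboratory's limits for agreement between lots, and then consult the range.

Hirudin with plain saline gives the highest responses and dips only about 10% early, but its values cannot be judged against a citrate range. If she ever has to test citrate at five minutes, plain 154 mM NaCl gives the larger response and requires a range of its own.

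Is either remedy sure to work? Waiting is dependable for avoiding the early dip in healthy donors' blood. Early saline is less certain. The cause of the reversal is unresolved, and something as ordinary as diluent temperature or loading order might play a part. Nor has the larger reading been shown to improve diagnosis.

She can check her own bench by splitting one citrate tube from each of her six volunteers and running the old lot with both diluents, equally warmed, at five and 30 minutes, swapping channels between donors. If calcium leads both times, she should keep it. If saline leads only early, she should reserve it for tests that cannot wait.

Lot verification can wait, so she should run it at one hour with calcium.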